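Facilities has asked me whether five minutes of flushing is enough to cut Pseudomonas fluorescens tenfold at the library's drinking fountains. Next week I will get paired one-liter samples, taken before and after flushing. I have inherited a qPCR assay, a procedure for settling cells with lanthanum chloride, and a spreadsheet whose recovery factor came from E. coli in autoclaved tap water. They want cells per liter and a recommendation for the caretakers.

My recommendation will depend on measuring the low counts after flushing, so I need the concentration step to work. The fountain water will not be autoclaved, and in such water lanthanum alone may enrich nothing. I could then mistake a nondetect for successful flushing.

The main fix is to dissolve sodium bicarbonate to 20 mM, or 1.68 g per liter, before the lanthanum goes in. Too little alkalinity is the suspected problem, though it is not proven. I won't bother tuning the pH, because moving it between 7 and 9 doesn't restore capture.

Next I'll add 2 mL of 100 mM LaCl₃ per liter for 0.2 mM, stir for 20 minutes and let it stand for an hour. I'll siphon off the upper 90%, save an aliquot, and homogenize the bottom layer before sampling it.

The evidence behind this recipe is slim, so this week I'll spike P. fluorescens into fresh fountain water, both flushed and unflushed, with replicates at 0, 10 and 20 mM added bicarbonate. For each phase, concentration times volume gives total copies. Efficiency is 100 × floc copies / (floc copies + supernatant copies). I want over 60%, while roughly 10% would merely reflect the volume I kept. If either phase is negative, I have no efficiency estimate and must repeat with 10⁶-10⁷ CFU per liter.

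The spreadsheet factor has to go, since it belongs to another species in differently treated water. Some species remain less than half captured even with bicarbonate. I'll measure overall recovery against a directly extracted spike, including levels near those I expect, and divide my cell estimates by that fraction. If capture is poor, I'll switch to membranes.

Only then will I calculate before-to-after ratios. A nondetect will support a tenfold drop only if my detection limit is low enough to show one.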